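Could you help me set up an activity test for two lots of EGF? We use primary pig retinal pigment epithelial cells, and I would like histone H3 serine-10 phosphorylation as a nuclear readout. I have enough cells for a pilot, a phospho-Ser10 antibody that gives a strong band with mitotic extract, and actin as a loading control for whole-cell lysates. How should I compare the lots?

Order an H3K9me2S10ph antibody as your lead probe, and run your current antibody and total H3 beside it. Dimethylation at lysine 9 prevents many Ser10 antibodies from binding, and in human fibroblasts the detectable EGF response occurs on that methylated population. You could reject perfectly active EGF. Your mitotic control does not exclude this problem.

Test specificity on 0.5 and 1 µg spots of unmodified, K9me2, S10ph and K9me2S10ph peptides, adding phosphorylated K9me3 and acetylated versions if available. Accept the new antibody only if it binds just the intended combination.

Next, withdraw serum for about 24 hours and give vehicle or 750 pM EGF, harvesting at 15, 30 and 60 minutes. Verify that cell cycle distributions match. Results vary among labs, so let this pilot establish which mark responds in pig cells and how many replicates you need.

Compare the lots at the peak, using BSA-blocked membranes and linear signals. For each mark separately, divide by actin and then by the average normalized vehicle value.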